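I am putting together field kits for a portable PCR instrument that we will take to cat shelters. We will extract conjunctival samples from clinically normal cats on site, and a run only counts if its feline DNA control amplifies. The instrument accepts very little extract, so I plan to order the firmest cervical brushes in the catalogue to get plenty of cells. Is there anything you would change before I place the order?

I would pack small flocked swabs. Although gentler, they typically give about five times the host DNA of cervical brushes on normal cat conjunctiva, bringing your control up two to three cycles earlier. Firmness helps dislodge cells, but they must also be reached, held and freed into the extraction buffer. Your field extraction could alter the advantage, so first try both devices in opposite, randomly assigned eyes. A mean brush-minus-swab Ct convincingly above zero supports the swab. Whether it also finds more infections needs testing in infected cats.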